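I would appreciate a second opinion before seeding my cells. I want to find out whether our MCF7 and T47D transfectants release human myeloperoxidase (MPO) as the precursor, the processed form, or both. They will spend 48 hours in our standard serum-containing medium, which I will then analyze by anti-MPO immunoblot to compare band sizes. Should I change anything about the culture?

Your standard medium is fine. I would change it if you wanted to know how active the MPO was on leaving the cells. Hydrogen peroxide in medium permanently inactivates the secreted enzyme, and that question calls for catalase during the whole incubation. You are identifying forms by band size, however, and an immunoblot detects MPO whether or not it still works.

Collect the medium at 48 hours and spin out cells and debris. If the MPO is dilute or serum proteins crowd the lanes, enrich it by immunoprecipitation. Run the samples on a reducing gel with size markers, and choose an antibody that recognizes both the precursor and the mature heavy chain.

Include purified mature MPO and an extract of each line to help assign the bands. A lane of unused complete medium, processed like the samples, will show any signal contributed by serum or reagents.

Go ahead and seed the cells in your usual medium, and identify the secreted forms from their positions on the blot.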